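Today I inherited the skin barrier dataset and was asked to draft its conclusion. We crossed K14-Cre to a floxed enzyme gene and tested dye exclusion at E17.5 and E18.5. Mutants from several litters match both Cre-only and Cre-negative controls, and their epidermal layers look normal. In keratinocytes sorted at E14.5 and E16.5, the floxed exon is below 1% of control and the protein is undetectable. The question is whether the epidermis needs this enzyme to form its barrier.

Normal conditional mutants arise when a tissue copes without a gene, or when Cre leaves working copies behind. In the second case, another driver, even a later one, can expose a missed defect. Labs disagree on how common that is, so the thing to check is one's own allele. Here the exon and protein were essentially gone from the right cells before the barrier formed. I can proceed without another cross and write that the epidermal enzyme is dispensable for dye exclusion at E17.5 and E18.5, although compensation remains possible.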